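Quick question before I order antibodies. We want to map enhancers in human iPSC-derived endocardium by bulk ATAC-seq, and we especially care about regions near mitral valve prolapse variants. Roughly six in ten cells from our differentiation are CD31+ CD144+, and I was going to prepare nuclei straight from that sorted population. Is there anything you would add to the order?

Add antibodies to extracellular epitopes of LEPR and CLDN5. Your double-positive population includes vascular endothelium, whose open chromatin would be misread as endocardial. From live CD144+ cells, take the LEPR+ CLDN5− fraction, which is enriched for chamber and valve endocardium together, and exclude the vascular CLDN5+ cells. Skip NPR3, because selecting on that chamber marker would lose your valve cells. Make sure the CLDN5 antibody stains unfixed vascular cells. Since this sort is not widely tested, check both fractions from your line by qPCR before preparing nuclei.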